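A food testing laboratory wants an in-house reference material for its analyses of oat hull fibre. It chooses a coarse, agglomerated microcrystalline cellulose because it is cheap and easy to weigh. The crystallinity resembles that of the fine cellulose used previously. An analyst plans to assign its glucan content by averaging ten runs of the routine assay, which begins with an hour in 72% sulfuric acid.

**1. Would ten closely agreeing results establish the value?**

They would establish only precision. Some agglomerated grades dissolve incompletely in the routine procedure, so every run could miss glucose. Resemblance in crystallinity offers little protection. The analyst should look for residue after centrifuging and compare the summed sugars, corrected for standard recovery and expressed as polymers, with the dry mass.

**2. What should be done before a value is assigned?**

The material should be ball-milled and dried, then swollen at room temperature for four hours, using 50 µL of 72% acid per 5 mg. Dilution with 1.45 mL of water and an hour at 121 °C follow. Parallel one-hour swells, with the old cellulose as a control, reveal whether time was limiting. If it was, glucose climbs while xylose and mannose stay about level. A deficit of several percent may survive and belongs in the record, after checks for lignin and extractives.

**3. Should the oat hulls automatically get four hours too?**

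No. The evidence is narrow even for purified cellulose. Hemicellulose-rich material needs its own validation, with falling xylose taken as a sign of degradation.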